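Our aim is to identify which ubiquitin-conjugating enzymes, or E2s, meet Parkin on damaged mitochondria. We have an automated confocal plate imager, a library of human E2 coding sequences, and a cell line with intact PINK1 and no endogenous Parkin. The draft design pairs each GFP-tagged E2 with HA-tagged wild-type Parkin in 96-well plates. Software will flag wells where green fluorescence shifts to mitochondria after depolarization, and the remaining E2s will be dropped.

The draft would discard real partners, because E2 binding is transient and a GFP fusion can remain diffuse despite interacting. The decisive change is to make both proteins multivalent while blocking ubiquitin transfer.

1. We will coexpress Ash-Parkin C431A with each E2 fused to tetrameric Azami-Green. The mutation blocks transfer, and multivalent binding holds the E2 in visible foci. Although HA- or GFP-tagged C431A recruits poorly, oligomeric Ash lets it accumulate through phospho-ubiquitin binding without ubiquitination feedback.
2. Each E2 will keep its catalytic cysteine, because loaded ubiquitin stabilizes binding. Transmembrane anchors will be removed, since such fusions can distort organelles.
3. Recruitment has been established only by overexpression in one line, so we will first verify it in ours. We will compare wild type and C431A with Ash and HA tags, scoring over 100 cells per condition in each of three experiments, with vehicle controls. Adding A320R to Ash-C431A should abolish recruitment by disrupting phospho-ubiquitin binding.
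4. Wells will be imaged before and after three hours of depolarization, because some E2 fusions are nuclear or punctate at baseline.
5. For each cell, the score will be green intensity overlapping a mitochondrial marker divided by total green intensity. Candidates must show a rise after depolarization.
6. Every plate will include Azami-Green alone and binding-defective UBE2L3 F63R, alongside normal UBE2L3. A candidate's rise must exceed that of both negative controls.
7. We will verify that each candidate loads ubiquitin, then test ubiquitination of isolated damaged mitochondria with active Parkin across tenfold enzyme dilutions. Some recruited E2s support little ubiquitination.

Foci will be reported as evidence of binding only. They do not demonstrate ligase activation, normal recruitment kinetics, or restored mitophagy.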